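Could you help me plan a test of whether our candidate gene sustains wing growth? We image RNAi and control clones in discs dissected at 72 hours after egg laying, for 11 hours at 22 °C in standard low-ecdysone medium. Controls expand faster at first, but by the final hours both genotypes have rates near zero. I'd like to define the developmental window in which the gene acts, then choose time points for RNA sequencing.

Hold off on choosing time points, because stalled controls could create a false window. First add adenosine deaminase to about 8.3 ng/ml. It removes extracellular adenosine, a possible brake on young explants. Culture siblings of each genotype with enzyme or vehicle from the outset, and assess late mitoses and hourly volume growth. The benefit is only qualitatively supported, so let your controls decide. If they keep growing, redefine the window in supplemented medium. If they still stop, turn to oxygen, compression and insulin signalling. Leave out methoprene, as it reportedly adds nothing.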